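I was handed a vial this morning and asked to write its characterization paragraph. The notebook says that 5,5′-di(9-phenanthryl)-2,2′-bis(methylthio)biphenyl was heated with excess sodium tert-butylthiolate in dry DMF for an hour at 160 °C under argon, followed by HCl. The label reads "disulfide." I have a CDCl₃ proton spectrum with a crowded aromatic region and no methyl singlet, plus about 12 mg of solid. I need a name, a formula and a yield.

I cannot take the formula from that label. These conditions can remove a sulfur and leave the dibenzothiophene, which would lack SMe and SH just as the disulfide does. It is my first candidate, though the precedent is too slight to replace a measurement.

So I need the sulfur count first, by accurate mass with gentle ionization. The precursor is 598.179, making the neutral candidates 570.148 for dithiol, 568.132 for disulfide and 536.160 for dibenzothiophene. Trusting the label could put my formula 32 units too high and distort the yield. If fragmentation seems possible, I will add sulfur analysis.

Today I can look for bay protons around δ 8.6, split by no more than about 2 Hz. Phenanthrene has its own downfield protons, but those carry larger ortho couplings. Two-dimensional NMR should untangle any overlap.

I can also spare a milligram for borohydride, which should reduce a disulfide and leave dibenzothiophene alone. For firm confirmation, I will make a reference from dibenzothiophene by 2,8-bromination, Miyaura borylation and Suzuki coupling. The paragraph waits for the mass.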